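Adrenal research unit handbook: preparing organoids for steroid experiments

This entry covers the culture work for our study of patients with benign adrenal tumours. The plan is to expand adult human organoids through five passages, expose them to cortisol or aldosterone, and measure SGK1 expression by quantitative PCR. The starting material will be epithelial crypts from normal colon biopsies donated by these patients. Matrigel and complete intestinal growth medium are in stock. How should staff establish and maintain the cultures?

Use ordinary Matrigel domes. Adherent growth in Matrigel with heavy loss at passaging is a problem of primary adult human adrenocortical cells, which are therefore grown in suspension. The cells here are colonic epithelium. Their stem cells divide vigorously in Matrigel, and the resulting organoids are readily recovered from it, whatever the donor's adrenal diagnosis.

1. Thaw Matrigel on ice and warm a 24-well plate to 37°C. The matrix stays liquid while cold and sets promptly on warm plastic.

2. Wash the biopsies in cold PBS, incubate them in cold EDTA chelation buffer for about 30 minutes, and pipette to release the crypts. Chelation separates the epithelium from the underlying stroma.

3. Pellet the crypts gently, resuspend them in Matrigel, and place a drop of about 50 µL in each well. The gel supplies the basement membrane support that this epithelium uses to grow.

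4. Let the drops set for 15 minutes at 37°C, then add 500 µL of complete intestinal medium. Its Wnt, R-spondin, Noggin and EGF maintain the stem cells. Include 10 µM Y-27632 for the first two days to reduce death after isolation.

5. Keep the plate at 37°C in 5% CO2 and feed every two to three days, because the growth factors become depleted.

6. Passage about weekly. Break up the domes in cold medium, shear the organoids into fragments, and re-embed at roughly 1:3 to 1:4. The fragments regrow into new organoids, and colon cultures sustain this for many months.

7. At passage five, assign wells from each donor to cortisol, aldosterone or vehicle, so that every patient provides their own control. Extract RNA after treatment and measure SGK1 against stable reference genes.

Book the standard Matrigel workflow for all five passages, starting on the day the biopsies arrive.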